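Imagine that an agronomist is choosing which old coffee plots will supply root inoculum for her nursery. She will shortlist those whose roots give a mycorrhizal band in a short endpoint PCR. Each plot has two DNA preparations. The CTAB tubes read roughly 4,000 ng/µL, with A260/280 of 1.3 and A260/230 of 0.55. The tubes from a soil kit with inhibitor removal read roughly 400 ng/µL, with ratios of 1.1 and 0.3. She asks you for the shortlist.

Most of you would reach for the CTAB tubes, since every number looks better. Yet they can give empty lanes, and you would cross off good plots. Absorbance does not measure inhibition, and kit extracts with worse ratios can still amplify this multicopy target. Start with those. Dilute by the reading divided by 20, here twentyfold, even though the reading is probably inflated, and try 2 µL in 25 µL. Evidence here is limited, so let a correctly sized band and a blank no-template control decide. Investigate failures before excluding any plot.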